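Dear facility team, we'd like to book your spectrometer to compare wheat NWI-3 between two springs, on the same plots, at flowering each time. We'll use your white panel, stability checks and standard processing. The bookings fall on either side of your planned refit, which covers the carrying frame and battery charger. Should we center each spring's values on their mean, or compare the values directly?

Crop age is the usual concern between years, but reading at flowering both times deals with it.

Equipment work between two datasets does catch our eye, because a bias shared by one year's readings never appears in their scatter. New mirrors or a new grating can offset a 970 nm water index despite white referencing, imitating a drier or wetter year. We would then read canopies simultaneously with both configurations and correct to one scale.

That requires a change in how light is collected or processed, however, and a carrying frame and charger affect neither. Both springs will be on the same scale, and centering would erase the very difference you want. White-reference as usual and compare the values directly, paired by plot.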